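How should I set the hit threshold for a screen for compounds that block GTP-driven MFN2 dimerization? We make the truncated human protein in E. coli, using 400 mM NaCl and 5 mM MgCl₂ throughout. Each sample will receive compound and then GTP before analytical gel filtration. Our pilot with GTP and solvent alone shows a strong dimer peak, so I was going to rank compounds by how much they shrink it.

That peak probably predates your GTP addition. MFN2 purified this way retains bacterial nucleotide and is largely dimeric, so you could miss real assembly blockers.

Remake it without magnesium, using 1 M NaCl during lysis and Ni-NTA and 800 mM during dialysis. Wait until gel filtration to supply 150 mM KCl and 5 mM MgCl₂. Verify that untreated protein is monomeric and that denaturing it releases no nucleotide detectable by HPLC. Then set your threshold from the separation and scatter of replicate controls with and without GTP.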